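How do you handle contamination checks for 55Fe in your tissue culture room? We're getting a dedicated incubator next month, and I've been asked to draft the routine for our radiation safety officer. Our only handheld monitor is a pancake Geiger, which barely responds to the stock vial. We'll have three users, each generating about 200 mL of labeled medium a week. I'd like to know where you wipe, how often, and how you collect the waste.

Base the routine on wipes read by liquid scintillation counting. Iron-55 emits only roughly 6 keV X-rays and Auger electrons, so a quiet pancake Geiger tells you very little. Wipe about 100 square centimeters with a damp filter and count for two to five minutes in a low-energy window, alongside a blank and a 55Fe standard. Dark-adapt the vials first to let chemiluminescence fade.

After every session, I'd have the user wipe the hood surface and front grille, pipettes, incubator handle, centrifuge and waste container. Weekly, cover the incubator shelves, a sample of pan water, microscope stage, fridge and door handles, sink, and floor by the hood and waste. Monthly, add clean areas outside the room. Use a numbered map and log, and take baseline wipes before the new incubator goes into service. A reasonable proposed trigger is three times background for cleaning and rewiping, with formal limits in dpm set by your safety officer. Detergent with EDTA or citrate lifts iron well.

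You'll generate about 600 mL of medium a week, or roughly 30 liters a year, and washes could easily double that. Collect it in a labeled, capped 5 to 10 liter plastic carboy in secondary containment, with pickup every month or so. Pipette it off, or use a dedicated aspirator with a backup trap and inline filter. Agree on a disinfectant with the officer, and don't autoclave the waste. Keep solids and scintillation vials separate, and log activity by counting an aliquot of each carboy, allowing for phenol red quenching. The 2.7 year half-life makes decay storage impractical, so use licensed disposal, or drains only where your permit allows.

Include double gloves, dedicated coats and a spill procedure of covering, cleaning inward, rewiping and reporting. Body badges won't usefully record this isotope, so the emphasis belongs on preventing intake. Carry and incubate dishes in vented, lidded trays, since drips in transit are an easy way to spread it.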